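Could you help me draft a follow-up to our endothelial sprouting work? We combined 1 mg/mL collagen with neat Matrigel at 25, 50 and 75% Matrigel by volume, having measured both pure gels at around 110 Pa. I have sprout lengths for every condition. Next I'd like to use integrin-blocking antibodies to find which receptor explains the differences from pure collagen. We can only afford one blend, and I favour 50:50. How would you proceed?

I would provisionally choose 25% Matrigel. It should retain the original stiffness, whereas your 50% and 75% blends are probably softer than both ingredients. At 50:50 you have only 0.5 mg/mL collagen, which alone would keep about an eighth to a quarter of its modulus. Half-strength Matrigel is unlikely to rescue that sparse, poorly linked network. You could spend the antibodies chasing a mechanical effect.

1. Before ordering, measure G′ for all five compositions in triplicate with your existing Matrigel lot. Gel them on the rheometer at 37 °C for 30 minutes, then test at 1 Hz and 1% strain. My forecast has a narrow evidence base, so let these readings decide.
2. Examine fibril length and branching by confocal reflection, beside equivalent collagen dilutions in buffer.
3. Block integrins in a blend that keeps both stiffness and branching, provided its sprouting differs from that in collagen.
4. If you need 50% Matrigel, start from 2 mg/mL neutralised collagen to finish at 1 mg/mL. Recheck sprouting and G′, which might now rise.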